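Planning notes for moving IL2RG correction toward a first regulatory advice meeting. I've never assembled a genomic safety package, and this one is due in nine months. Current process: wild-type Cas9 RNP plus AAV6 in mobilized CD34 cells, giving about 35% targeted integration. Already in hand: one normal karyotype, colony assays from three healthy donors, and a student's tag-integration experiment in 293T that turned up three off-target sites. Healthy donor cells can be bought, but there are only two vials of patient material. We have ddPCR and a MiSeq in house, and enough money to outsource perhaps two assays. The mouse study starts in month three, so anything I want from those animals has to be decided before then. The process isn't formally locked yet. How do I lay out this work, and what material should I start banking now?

I'll build the package around off-target editing, on-target structure and clonal behavior, fixing the guide, Cas9, AAV dose and culture conditions before the mice start. Any high-fidelity Cas9 comparison happens now, since switching later means bridging studies.

In months one to three, I'll outsource CHANGE-seq or similar and add variant-aware prediction. The 293T sites are only candidates. All three could be negative in RNP-treated CD34 cells while a site found only by prediction is edited, so I'll sequence the combined lists in CD34 cells, with a first pass before choosing the Cas9. Months three to six cover MiSeq confirmation of that whole panel in three edited donors with matched controls, aiming for 0.1% sensitivity, plus ddPCR for translocations, locus loss and donor copy number. The second outsourced assay is CAST-seq for rearrangements. Long-read sequencing and genome-wide AAV integration mapping are gaps to raise at the meeting.

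The mice need sixteen weeks, mock controls, lineage analysis, necropsy with histology, and integration and indel diversity compared with input. That leaves month eight for analysis and nine for writing, though I must check how early the briefing book is due.

From every run I'll bank untreated, mock, RNP-only and fully edited cells, with DNA around days 2, 4 and 14, pellets for high molecular weight DNA, and reagent aliquots. From mice I'll keep input cells, fixed tissues, DNA and viable marrow for secondary transplants.

Purchased donors should be male, since IL2RG is X-linked. Both patient vials stay frozen until lock, then one confirms correction and the off-target results, and one remains in reserve.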